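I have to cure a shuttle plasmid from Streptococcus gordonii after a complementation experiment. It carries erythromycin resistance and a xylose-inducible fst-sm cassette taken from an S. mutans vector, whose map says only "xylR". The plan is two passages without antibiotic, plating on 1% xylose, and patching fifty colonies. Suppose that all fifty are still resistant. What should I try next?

More passages are tempting, but I'd be trusting an incompletely identified switch outside the host where it was proved. Such a device has to be tolerated until induced and then stop growth, and tiny sequence differences can decide whether it still does both in a new species.

If mine doesn't, xylose enriches nothing. Fifty resistant colonies would only show that spontaneous loss is uncommon, and I could waste weeks supposing that the cells can't live without the plasmid.

The map omits the detail I need. XylR(A7S) and XylR(A7T) behave alike in S. mutans, but in S. gordonii A7T selects about a thousandfold and A7S essentially not at all, possibly owing to different stringency. Those are chromosomal estimates, so a plasmid needs its own test. I'll sequence the cassette first, particularly repressor codon seven. Then I'll put both versions of the plasmid into my strain and plate several clones of each with and without xylose, keeping erythromycin in the plates so that only carriers count. I'll repeat the curing with a version that gives at least a thousandfold drop and normal uninduced growth. If both ratios are near one, I'll change the cassette.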